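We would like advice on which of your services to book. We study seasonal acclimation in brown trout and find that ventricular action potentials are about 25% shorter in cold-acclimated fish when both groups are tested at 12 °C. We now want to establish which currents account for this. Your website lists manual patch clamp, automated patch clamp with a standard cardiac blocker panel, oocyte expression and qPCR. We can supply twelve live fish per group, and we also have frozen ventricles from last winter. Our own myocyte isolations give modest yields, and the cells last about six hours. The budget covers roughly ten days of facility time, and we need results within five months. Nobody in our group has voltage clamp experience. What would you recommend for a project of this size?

We recommend manual patch clamp performed by our staff, with cells isolated here from your live fish. Automated patch needs high yields, and oocytes cannot show what acclimation changed in native cells.

- Spend two days optimising isolation and blocker concentrations, since mammalian doses may not transfer.
- Use seven days for recordings at 12 °C, alternating groups and aiming for five or six fish each. Prioritise IKr (E-4031), the likeliest contributor, then IK1 (barium), adding L-type calcium current if cells allow.
- Keep one day for qPCR of the corresponding channel genes in your frozen ventricles, provided the RNA is intact and both groups are represented.

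Book early and maintain acclimation temperatures until use. If isolations disappoint, test whether E-4031 removes the group difference in your existing action potential preparation.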